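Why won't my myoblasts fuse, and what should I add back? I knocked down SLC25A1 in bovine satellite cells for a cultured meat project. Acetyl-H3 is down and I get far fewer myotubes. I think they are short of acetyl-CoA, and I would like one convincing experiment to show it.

Most people would reach for acetate plus ACSS2, but that supply may not replace acetyl-CoA made from citrate. In airway cells with your knockdown, it worsens ciliated differentiation even though ACSS2 raises total acetyl-CoA. Acetate does restore histone acetylation in some other cells, so test it separately in yours, allowing for harm.

Make citrate your main add-back. Express SLC13A5 if your cells lack this importer, compare with and without citrate, confirm uptake, and score fusion. Recovery may be partial. Acetate failing would not disprove your idea.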